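When does a familiar concentration stop being safe? Heme assays commonly use 40% pyridine. Put that directly on yeast, to learn how much added heme they have reduced, and the signal creeps upward, probably because injured cells leak reducing substances. The yeast seem more active than they are.

Yeast also tolerate concentrated sorbitol, yet many die, for unknown reasons, when mating pheromone accompanies it. Dead cells can glow red and be scored as having switched on a fluorescent reporter. In both cases, a dose acceptable in one setting is carried into another, where apparent injury passes for a response.

Consider a worked case.

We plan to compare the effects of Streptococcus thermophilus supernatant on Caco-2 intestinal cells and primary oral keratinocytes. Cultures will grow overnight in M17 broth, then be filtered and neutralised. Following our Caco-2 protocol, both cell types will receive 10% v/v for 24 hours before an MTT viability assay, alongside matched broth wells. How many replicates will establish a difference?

Replication must wait, because the dose has been borrowed from one cell type for another. Whenever an exposure exceeds what cells can bear, their decline enters the measurement. Here the broth, like pyridine or sorbitol, is the routine ingredient whose safety is assumed. If it harms keratinocytes, the bacteria will appear selectively toxic, and more replicates will only make that error more precise.

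For M17 this is a suspicion, but with the lactobacillus broth MRS, doses plainly fail to transfer. About 3% uninoculated MRS can halve the MTT signal of bronchial BEAS-2B cells in 24 hours, a tenth of what H69 bile duct cells require. A matched control cannot rescue such a dose, since dividing by badly damaged wells gives unreliable ratios.

First titrate pH-matched M17 on both cell types, including 10% and twofold steps from 4% to 0.0625%. Choose doses that leave both at about 90% of untreated viability or better, and calculate the replicate number from variation among independent cultures at those doses.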